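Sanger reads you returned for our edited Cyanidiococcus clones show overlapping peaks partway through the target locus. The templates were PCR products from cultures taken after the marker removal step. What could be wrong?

Most likely the cultures contain more than one genotype. Marker loss happens independently in many cells, so unless you recloned afterwards, correctly excised cells can be mixed with marker-retaining cells or carried-over wild type. The trace stays clean until their sequences diverge.

Check where the overlap starts, and run the PCR products on a gel beside wild type and the marked parent. Overlap from the end of the repeat suggests retained cassette, whereas overlap from the edit suggests wild type. Add a cassette-internal PCR, since the long allele amplifies poorly. In either case, reclone by limiting dilution and sequence six to eight clones, repeating counterselection first if the cassette is abundant. For an HSVtk cassette, use 10 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU) and allow about three weeks for outgrowth. If you used ganciclovir, that could explain the mixture, as it barely inhibits marked Cyanidiococcus.

If the overlap begins just after a long single-base run, polymerase slippage is likelier and the clones may be fine. The reverse read will then be clean until it crosses the same run. Reamplify with a proofreading enzyme and read from both sides.

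A second PCR product can also do this, particularly if a primer sits within the repeat. Use primers outside the homology arms and gel-purify the expected band.

If two alleles persist after recloning, check for diploidy or a duplicated locus, and go back to another verified haploid transformant. Hold off on the next edit until you have a clean read across the whole junction.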